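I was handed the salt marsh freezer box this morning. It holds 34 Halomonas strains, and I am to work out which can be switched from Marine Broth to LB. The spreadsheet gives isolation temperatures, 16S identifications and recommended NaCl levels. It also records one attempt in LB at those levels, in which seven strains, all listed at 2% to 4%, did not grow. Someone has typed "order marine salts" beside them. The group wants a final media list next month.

What do those seven negatives actually tell me? Each shows failure in LB at a concentration chosen for another medium. Salt requirements change with the base, and Halomonas often wants more in LB. Losing Marine Broth's other salts lowers total salinity, which might contribute, though the mechanism is unsettled. Most failures of this sort recover with 8% NaCl alone, so the order can wait.

My default for all 34 will be 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, counting whatever salt is in the premix. Some strains prefer less, so I will run 20 g per litre in parallel. I cannot save work by picking representatives, because 16S similarity is a poor guide to performance.

I will assign each strain to 28 °C or 37 °C according to which is nearer its isolation temperature. Precultures go straight into the test media, with Marine Broth beside them to expose dead stocks. Revival can be slow, so nothing gets marked negative before day 14.

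Next come replicate curves from OD600 0.05, with separate blanks for every medium and salt level. I should book the reader for up to six days to reach stationary phase. For rates, I will fit ln(OD600) against time across an exponential stretch of two hours or more. I will weigh maximum OD600 too, since 8% can give denser cultures at a similar rate.

Any rescued strain must grow again on transfer into the same LB before I list it, and every entry will pair the medium with its NaCl concentration. Strains that fail at their listed level, 2% and 8% stay in Marine Broth. I will name a missing ingredient only if adding it brings growth back.

These conditions may not be optimal. Evidence on intermediate salt levels and magnesium is lacking, so I can test those directly if an important strain remains sluggish.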